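Anyone staining Toxoplasma cysts would assume that identical buffers make different ages comparable. However, continuous mild detergent strips a membrane-associated protein from the edges of older cysts more readily than young ones, so that it appears to migrate inward with age.

Protein purifiers meet a related trap. Partners held by opposite charges can separate during gel filtration, as salt screens their attraction and the column dilutes them. Both procedures lose whatever is held least firmly.

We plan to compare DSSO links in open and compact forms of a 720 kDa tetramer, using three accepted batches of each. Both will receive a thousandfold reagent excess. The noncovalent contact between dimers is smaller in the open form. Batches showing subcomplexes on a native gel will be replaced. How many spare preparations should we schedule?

The schedule rests on a screen that stresses contacts of unequal strength, and such screens can fail the weaker one selectively.

- The open form corresponds to the older cysts.
- DSSO, probably by weakening an unbridged contact, corresponds to salt.
- Electrophoresis corresponds to the separating column.

We could keep replacing good open-form batches and wrongly call that form unstable, since treated tetramer can split on gels while intact in solution.

Change the acceptance rule before budgeting spares. Columns disrupt some complexes too, so use another solution measurement at the working concentration if either untreated form dissociates on one. Pilot both forms by size exclusion in physiological buffer, each against its own untreated control at similar concentration, since shape affects elution. Accept matching peaks regardless of gel bands, and schedule spares from their recovery. Don't replace replicates for sparse links between dimers, which a smaller contact can explain.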